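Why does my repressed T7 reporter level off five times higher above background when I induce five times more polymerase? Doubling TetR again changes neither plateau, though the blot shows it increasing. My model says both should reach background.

Most likely TetR is already saturating, and you are seeing the normal floor of a repressed T7 promoter: a leak that scales with polymerase and that extra repressor cannot remove. Your model probably lacks this term. Simple competition between polymerase and TetR would not explain your result, since doubling active TetR should then cut the residual signal by about half or more.

Fit output = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, with x = P/K_A. Here P is polymerase, R is TetR, β is background, α is the activation maximum and K_A is the promoter core's activation constant. Keep δx outside the fraction, since leak keeps growing after activation saturates.

Titrate polymerase without TetR to fit α, β, K_A and m, then titrate TetR for K_R and n. The plateau gives δ = (floor − β)/x, and your two plateaus should give the same δ. The term is empirical and its mechanism is unsettled, so check it before predicting other polymerase levels or cores.

To lower the floor, use less polymerase, add T7 lysozyme or choose a weaker core, accepting a lower on state unless it is saturated. You can also try moving tetO to within a few bases of the start, or adding a second operator. Then refit K_R, n and δ, and recheck the unrepressed output because changes there can weaken it.

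Two other sources can look similar:

- Transcription reads through from another T7 promoter, if the plasmid has one. TetR is a poor roadblock to elongating T7 polymerase, and the standard T7 terminator lets a sizeable fraction through. Add tandem T7 terminators upstream of the reporter, or move the other cassette to a separate plasmid.
- Some cells or plasmid copies escape repression, through a damaged operator or loss of the TetR plasmid. A bulk blot would hide this. Retransform with sequence-verified DNA and use fresh selection.

To check, use flow cytometry or microscopy, and sequence the whole reporter plasmid. A bright minority points to escapers, while uniformly dim cells favor leak or readthrough. If there is another T7 promoter, delete only the reporter's. If the polymerase-dependent floor remains, it is readthrough, and if it disappears, the promoter itself leaks.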